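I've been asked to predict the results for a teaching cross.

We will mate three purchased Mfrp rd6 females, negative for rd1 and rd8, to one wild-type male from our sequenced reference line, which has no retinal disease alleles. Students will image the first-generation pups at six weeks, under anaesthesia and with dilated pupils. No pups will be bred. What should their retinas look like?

I'm predicting from a supplier's label, and stocks can contribute things that their labels omit. Proteins made in E. coli can arrive with phosphate already attached, for example, which is then credited to the kinase being tested.

The equivalent here would be Pde6b rd10, which can travel in commercial rd6 stock. It is in exon 13, so rd1 testing misses it, and homozygotes lose their outer nuclear layer by six weeks. For founding an rd6 colony, I would genotype it and scan the early litters.

But that damage takes a copy from each parent, and our male has none to give. Every pup also gets a working Mfrp from him. Both mutations are recessive, so I'll run the cross as planned and tell the students to expect attached retinas with an intact outer nuclear layer.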